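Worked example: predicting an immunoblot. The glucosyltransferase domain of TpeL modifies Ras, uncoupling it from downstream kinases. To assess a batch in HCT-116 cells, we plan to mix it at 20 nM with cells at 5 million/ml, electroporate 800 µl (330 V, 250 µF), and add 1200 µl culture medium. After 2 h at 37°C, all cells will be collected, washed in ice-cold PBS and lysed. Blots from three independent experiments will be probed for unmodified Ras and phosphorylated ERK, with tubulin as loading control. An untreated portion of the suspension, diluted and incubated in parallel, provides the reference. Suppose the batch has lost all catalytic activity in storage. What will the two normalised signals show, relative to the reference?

Electroporation briefly opens membrane pores, admitting the protein before they reseal within minutes. Active TpeL then glucosylates Ras at threonine 35, masking the epitope recognised by the antibody to unmodified Ras and preventing Raf binding, so both signals fall. An inactive enzyme does neither, and 20 nM is too little to block Ras appreciably by binding alone.

The reference was not pulsed, so could the pulse itself lower phosphorylated ERK? That would require signalling to remain suppressed in much of the population for two hours. These are ordinary settings for mammalian cells, and the usual ERK response to such stress is a brief rise that largely subsides within that time. HCT-116 cells also have mutant KRAS continually driving the pathway, while any ruptured cells lose much of their tubulin along with their ERK in the wash. The pulse is therefore unlikely to shift the ratio appreciably.

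**Unmodified Ras and phosphorylated ERK, each normalised to tubulin, will both be about 100% of the reference**, within normal blot variation across the three experiments.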